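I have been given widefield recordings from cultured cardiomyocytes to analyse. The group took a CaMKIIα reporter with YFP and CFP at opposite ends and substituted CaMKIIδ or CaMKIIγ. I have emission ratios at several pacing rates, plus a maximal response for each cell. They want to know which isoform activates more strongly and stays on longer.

Ordinarily I would normalize to the maximum and fit decays, but that leaves any kinetic damage from tagging in place. Sustained activity requires phosphorylation between adjoining subunits, so a poorly assembled reporter should fade early and accumulate less. A layout tolerated by α apparently disrupts β in lysate. For our δ and γ constructs, I simply don't know.

I will first compare each with its singly tagged counterpart by fluorescence-detected gel filtration. Surplus late-eluting, uncleaved protein means rebuilding, resizing and recording again before I credit amplitude or persistence to the isoform.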